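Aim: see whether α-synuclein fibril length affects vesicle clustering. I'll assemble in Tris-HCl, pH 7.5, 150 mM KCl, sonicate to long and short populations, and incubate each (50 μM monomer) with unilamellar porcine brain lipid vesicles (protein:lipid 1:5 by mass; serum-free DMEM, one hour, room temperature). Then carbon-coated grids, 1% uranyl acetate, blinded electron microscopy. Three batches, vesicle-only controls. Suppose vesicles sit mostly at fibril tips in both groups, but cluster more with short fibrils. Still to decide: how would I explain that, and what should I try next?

Sonication breaks fibrils across their long axis, creating ends while leaving total side surface almost unchanged. At fixed monomer concentration, fibrils one-fifth as long supply roughly five times as many tips. Tips expose hydrophobic side chains and unpaired β-strand edges that are buried elsewhere, making them plausible lipid-binding sites.

Could transfer into DMEM with lipid erase the length difference? That would require extensive dissolution, breakage or regrowth within one hour at room temperature. The medium is broadly similar to the assembly buffer in pH and ionic strength, contains no serum proteases, and mature fibrils exchange subunits slowly. Lipid can bind released monomer, but little will be released in that time. The populations should stay long and short, as the same grids will show.

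The simplest explanation is that both populations bind vesicles through their ends, and short fibrils cluster more because they supply more ends. A fibril with a vesicle at each tip forms a bridge, and short bridges also hold vesicles closer together. No increase in affinity per tip is needed.

Next, I will use the measured mean lengths to compare the populations at equal fibril number, diluting the short fibrils while holding lipid constant. Across a small dilution series, I will score tip occupancy and vesicles per cluster, still blinded. If clustering falls on one curve against tip concentration, end number explains it. Any remaining advantage for short fibrils would point to bridge geometry or mobility.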